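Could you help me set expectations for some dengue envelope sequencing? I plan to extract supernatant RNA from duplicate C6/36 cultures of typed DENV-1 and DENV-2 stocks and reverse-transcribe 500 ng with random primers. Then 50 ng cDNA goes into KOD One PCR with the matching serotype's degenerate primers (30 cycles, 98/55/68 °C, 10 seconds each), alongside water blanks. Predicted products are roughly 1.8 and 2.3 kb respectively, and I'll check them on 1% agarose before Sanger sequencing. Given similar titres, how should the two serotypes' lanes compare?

Let's follow the viral RNA. It sits protected inside virions until lysis buffer releases it and inactivates the RNases. Random primers then copy it along with any mosquito RNA from cell debris, so much of our 500 ng may be host material. Even so, productive C6/36 cultures should supply plenty of envelope templates for 30 cycles. Random priming favours shorter cDNAs, but intact RNA routinely gives copies spanning 2.3 kb.

Could our degenerate primers settle on that host cDNA, or on another flavivirus? At 55 °C, some will bind imperfectly. To fool us, though, two would need to land facing each other at nearly the predicted spacing and compete with an abundant, well-matched target. That is unlikely, and mispriming would more probably give faint bands of other sizes. These are also typed stocks in cultured cells, so we have no particular reason to expect a second flavivirus. Water blanks won't test for host products, but Sanger sequencing will establish what we amplified.

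Next, we follow the growing strand through its ten seconds at 68 °C. With a conventional polymerase, it would be left unfinished, and the longer product would suffer most. KOD One, however, is formulated for roughly five seconds per kilobase at these lengths. That puts 1.8 kb within the allowance and 2.3 kb just beyond it, with some further extension during annealing and ramping. We might lose a little DENV-2 yield, but failure would need a much larger shortfall.

We should therefore expect one dominant band near 1.8 kb for DENV-1 and one near 2.3 kb for DENV-2, of broadly similar brightness, with blanks empty apart from possible primer dimers. Modest intensity differences would say little about titre, since the primers differ and this is endpoint PCR. Both products should be suitable for cleanup and sequencing, using internal primers to cover their full length.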